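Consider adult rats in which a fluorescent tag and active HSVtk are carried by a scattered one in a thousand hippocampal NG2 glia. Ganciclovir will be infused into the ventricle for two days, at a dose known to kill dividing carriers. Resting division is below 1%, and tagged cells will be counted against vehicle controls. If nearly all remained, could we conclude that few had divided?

Continuous selection against dividing cells can distort the rate being inferred, because deaths may stimulate survivors to divide. That feedback requires losses among the neighbours of susceptible cells. When NG2 glia generally carry HSVtk, it probably explains why high-dose infusion can destroy about 85% in one day and over 99% in two. Reports are mixed, and anyone using such a line should check its kinetics.

In these rats, however, 999 of every 1,000 NG2 glia lack the enzyme. An isolated carrier's death leaves a gap for ordinary cells to fill, and the chain stops there. Other carriers are too far away to be recruited.

The straightforward reading holds. Divide the tagged density by the control density, and take a ratio near one to mean that few carriers divided during exposure.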